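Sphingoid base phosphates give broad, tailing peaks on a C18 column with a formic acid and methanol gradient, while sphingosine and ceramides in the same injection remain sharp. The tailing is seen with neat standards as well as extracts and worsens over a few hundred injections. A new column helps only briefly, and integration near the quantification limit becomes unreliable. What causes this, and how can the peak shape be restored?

The likeliest cause is the phosphate group binding to metal in the column frits, tubing and needle. Sphingosine and ceramides lack that group, so they stay sharp. Acidic methanol gradually exposes active sites and carries metal ions onto the column, which explains why a new one helps only briefly.

I'd fit a C18 with PEEK-lined or inert-coated hardware and replace accessible steel tubing with PEEK or inert equivalents. First, remove the column, disconnect the mass spectrometer and, if the manufacturer permits, flush with about 0.5% phosphoric acid for an hour or overnight. Rinse with water until neutral. Otherwise, the system may contaminate your new column too.

To confirm the cause quickly, add about 5 µM medronic acid to the mobile phases and inject a neat standard repeatedly. Sharper peaks point to metal. You can keep the additive if signal suppression at your quantification limit is acceptable.

If that does little, suspect silanol interactions as the bonded phase ages. Use a well end-capped hybrid C18 at 40 to 50 °C, with 5 to 10 mM ammonium formate and 0.2% formic acid. Should tailing persist, dephosphorylation is a fallback, provided you first separate out the free bases.

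Use a co-eluting standard such as S1P-d7, track tailing in each batch, and check blanks after the top calibrator, since the same sites cause carryover.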